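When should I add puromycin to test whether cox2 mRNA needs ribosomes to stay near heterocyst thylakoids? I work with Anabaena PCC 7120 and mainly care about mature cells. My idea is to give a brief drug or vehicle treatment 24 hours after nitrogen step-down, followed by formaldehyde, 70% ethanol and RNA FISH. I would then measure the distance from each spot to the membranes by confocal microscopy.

Treat at about 48 hours, and add a 16-hour pair if you also want developing cells. With your preparation, heterocyst cox2 signal lasts until roughly 20 hours and is missing at 24, so even your vehicle control would offer no spots to measure. At 48 hours labeling is back, including in heterocysts that look fully mature. You can use that window whether or not envelope permeability accounts for the gap.

Select cells by their low chlorophyll fluorescence and thick brightfield envelope before viewing the spots, and don't discard them as proheterocysts just because they label. Keep fixation and ethanol timings identical in both arms.

Give each arm a ribosomal RNA probe control and a no-probe control. Ribosomal labeling confined to vegetative cells means the sample cannot tell you about heterocyst transcripts. If puromycin appears to eliminate the message, check by RT-qPCR before reporting a loss.

For your main experiment, split the culture at 48 hours and compare spot distances in morphologically mature cells.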